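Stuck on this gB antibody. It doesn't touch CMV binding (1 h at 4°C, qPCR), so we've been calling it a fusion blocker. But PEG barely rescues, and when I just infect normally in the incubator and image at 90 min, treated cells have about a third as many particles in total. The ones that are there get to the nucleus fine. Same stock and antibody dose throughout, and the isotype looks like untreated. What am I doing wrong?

Probably only the label is wrong. Your antibody seems to reduce how much virus attaches or stays attached at 37°C, which binding at 4°C doesn't test. CMV attaches in stages, and cold binding may mostly reflect initial tethering to heparan sulfate, missing the firmer receptor binding that follows in the warm. That would also explain the weak rescue, since PEG can't fuse virions that aren't there.

Run qPCR on two arms, with isotype and heparin controls. In one, add virus at 37°C and wash and harvest at 5, 15, 30 and 90 minutes. In the other, bind cold, wash, warm with antibody present, and collect cells and supernatant at those times. DNase-treat the stock so free DNA doesn't count as binding.

A deficit from the start in the warm arm alone suggests poor attachment, while genomes moving into the supernatant mean release. If genomes disappear from both fractions, suspect degradation after uptake, which could follow a fusion block. See whether 50 to 100 nM bafilomycin restores the particle count.

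If genomes match but images don't, check detection. Your antibody could mask a gB stain or clump virions into fewer, brighter spots, so stain pp150 or capsid and compare spot intensities on glass.

To test fusion itself, equalize the particles retained per cell and repeat PEG, or use a cell-cell fusion assay. If infectivity falls much more than threefold, there may be a second block. For now, say it reduces cell-associated virus at 37°C without reducing binding at 4°C.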